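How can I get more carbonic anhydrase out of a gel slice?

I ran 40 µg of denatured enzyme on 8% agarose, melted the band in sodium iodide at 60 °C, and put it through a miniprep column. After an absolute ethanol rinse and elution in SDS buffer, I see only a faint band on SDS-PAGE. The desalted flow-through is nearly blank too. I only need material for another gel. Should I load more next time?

Best answer: Loading more would probably just leave more on the membrane. A blank flow-through with a weak eluate suggests that binding worked and release failed. Check your rinse as well, but the likeliest fix is about 1% fresh DTT or β-mercaptoethanol in the tube before it goes into the heat block.

The suspected culprit is oxidation during melting, which could link protein into aggregates. Nobody should treat that explanation as proven. Still, timing matters, and spiking the elution buffer with DTT afterward leaves yields poor.

For an 80 µL slice, use 800 µL of 7.5 M NaI plus 320 µL of 3.75 M NaCl, making 5 M and 1 M. Add 12 µL of β-mercaptoethanol and take the pH just below 5, which mostly benefits proteins smaller than yours. Stop heating once the gel disappears. Load over successive spins, keep your absolute ethanol rinse, and elute with 0.1% SDS in 20 mM Tris at pH 8.

To see how much you gain, run matched slices with and without thiol, and read all fractions against dilutions of your input.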